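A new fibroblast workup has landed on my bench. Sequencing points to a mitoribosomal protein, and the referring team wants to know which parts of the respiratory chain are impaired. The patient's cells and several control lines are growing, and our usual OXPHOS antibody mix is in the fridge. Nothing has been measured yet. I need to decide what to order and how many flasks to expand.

Most people would run the antibody mix first and let MT-CO2 speak for complex IV, reasoning that a mitoribosome product must fall if the ribosome is faulty. But that band can look healthy while complex IV is deficient. If only NDUFB8 dropped, I could wrongly report an isolated complex I problem. Slow turnover of MT-CO2 might explain its persistence, although that is untested and the observations are few.

So I will grow enough cells for enzyme assays from the outset and order an antibody to nuclear-encoded COX4. I will run duplicate membranes, because COX4 and NDUFB8 migrate close together, and normalize both to total protein. Repeating this on independent harvests will show whether the two complex IV markers agree in this line.

If either stays below the control range, I will report reduced abundance. If activity is under our reference range, I will report deficiency. Clearing complex IV in these cells will take normal activity plus several normal subunits. A strong MT-CO2 band will not persuade me that the variant is harmless or mild.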